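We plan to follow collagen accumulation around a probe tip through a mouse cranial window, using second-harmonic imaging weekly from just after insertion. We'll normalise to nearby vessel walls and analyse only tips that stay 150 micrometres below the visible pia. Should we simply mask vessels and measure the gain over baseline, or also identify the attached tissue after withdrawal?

Window clouding is the usual worry, but your local normalisation addresses it.

Using collagen alone to recognise scar fails when another collagenous tissue enters the measurement. With explants, native pia can be pulled over the tips and inflate fibrosis, which is why their vessels are matched to surgical photographs and their recordings checked for penetration.

Your probe stays in place throughout imaging, well below the pia. Normal cortex has essentially no fibrillar collagen outside vessels, and anything carried down at insertion appears in your baseline. Examining the withdrawn probe would add nothing to this measurement.

Take the first route. Register the stacks, mask vessels, and report the gain within a fixed volume around the tip as collagen accumulation.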